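Particles that separate alike are easily recorded as one substance, usually the one being sought.

When moth thorax is fractionated, the pellet following the slow clearing spin is customarily called mitochondrial. Much nuclear DNA lands there too, possibly in small or broken nuclei, so the fraction may offer no enrichment at all.

When aggregated synuclein is run through sucrose, the bottom layer is customarily called fibrils. Dense, non-fibrous clusters can join it and inflate the estimate. In each case, only a second kind of measurement reveals the mixture.

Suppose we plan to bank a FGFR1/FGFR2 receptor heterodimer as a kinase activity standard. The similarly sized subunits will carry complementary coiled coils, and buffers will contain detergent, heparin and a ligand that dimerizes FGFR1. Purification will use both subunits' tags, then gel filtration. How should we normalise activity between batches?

The dimer peak, like the pellet and the layer, may shelter a second occupant, here FGFR1 homodimer. Normalising to total protein would overcount heterodimers and disguise changing composition as changing activity. This is only suspected for FGFRs, but limited evidence shows that EGFR/HER2 purified equivalently can be about half homodimer, by an unexplained route. Establish composition before assigning any batch a value.

1. Measure the FGFR1:FGFR2 molar ratio, R, by quantitative mass spectrometry.
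2. Test whether FGFR2 also self-associates. If it does, R alone is insufficient; otherwise, calculate the heterodimer fraction, f = 2/(R + 1).
3. Assay FGFR1 homodimers under matched conditions.
4. Assuming independent contributions, record [observed turnover − (1 − f) × homodimer turnover]/f.
5. Cross-check with a homodimer-deficient variant, remeasuring R. Replacing EGFR's dimerization arm disrupts its homodimer while sparing HER2 binding and phosphorylation, but FGFRs need their own selective mutation.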